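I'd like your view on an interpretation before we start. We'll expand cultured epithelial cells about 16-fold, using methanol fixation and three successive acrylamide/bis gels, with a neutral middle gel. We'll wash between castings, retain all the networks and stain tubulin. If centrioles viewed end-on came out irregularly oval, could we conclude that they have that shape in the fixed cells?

Not yet. You would be reading shape through materials polymerized inside one another. Surviving reactive sites let such materials join, and joined networks may not stretch uniformly. Your earlier gels will retain vinyl groups from incompletely reacted bis, giving later gels somewhere to attach. That probably favours uneven swelling, which could turn a round centriole oval, though I don't know whether it does so at this scale.

Split the coverslips, and in half of them destroy those groups before each new casting. Use 0.2% APS and 0.2% TEMED in pure water without monomer, gently shaken for 2.5 hours at 37 °C. Wash for 30 minutes warm and 30 at room temperature, and check that any staining survives. Rounder centrioles after quenching would implicate the gels. If ovals persist, confirm them by an independent method, since quenching addresses only this source of distortion.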